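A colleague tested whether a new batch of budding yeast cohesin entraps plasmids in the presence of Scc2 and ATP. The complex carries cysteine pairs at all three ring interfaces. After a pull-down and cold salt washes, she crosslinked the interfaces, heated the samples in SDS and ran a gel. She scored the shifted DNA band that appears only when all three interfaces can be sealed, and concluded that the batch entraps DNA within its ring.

Her interpretation is sound. Native pull-downs can overcount loading because a noncovalent enclosure between the loader and Smc3 also holds circles through cold salt, particularly when hydrolysis is blocked. Here, heating in SDS destroys any such enclosure before the measurement, and the scored band depends on a covalently closed cohesin ring. An extra hour in warm salt is therefore unnecessary. She should report that band as a fraction of input DNA, noting as usual that incomplete crosslinking leaves some entrapment uncounted.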